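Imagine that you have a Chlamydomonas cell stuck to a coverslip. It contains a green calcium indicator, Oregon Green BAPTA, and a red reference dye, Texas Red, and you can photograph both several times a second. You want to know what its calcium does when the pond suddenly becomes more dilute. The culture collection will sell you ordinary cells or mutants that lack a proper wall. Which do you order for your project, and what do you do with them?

Order the walled cells, shock them with nearly pure water, and look for rises of just 3%.

Many of you will have picked the mutant, reasoning that more swelling opens more stretch-activated channels. Yet those cells tend to stay quiet, while half or more of walled cells spike. With a salt shock, the mutant can be the livelier one, so you cannot call either strain more osmosensitive in general. Perhaps sensing dilution involves contacts between wall and membrane, or perhaps the mutants differ in some other way. The evidence is slim, which is why any mutant you try needs a walled control beside it.

By nearly pure water, I mean a fast switch from buffer to deionized water with 50 µM calcium chloride. Merely halving the buffer strength won't do.

Then divide green by red, smooth gently, and fit a baseline by asymmetric least squares. Count a spike whenever two or more frames running sit over 3% above it, and check resting cells for false alarms. These spikes average about 6%, so if you demand 10%, you throw most of them away.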